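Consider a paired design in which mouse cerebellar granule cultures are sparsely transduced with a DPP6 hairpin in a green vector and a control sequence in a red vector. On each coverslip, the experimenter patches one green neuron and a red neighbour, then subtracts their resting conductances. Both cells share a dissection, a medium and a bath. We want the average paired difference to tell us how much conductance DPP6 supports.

Small steps near rest give G = ΔI/ΔV. As a simple model, let B(t) be DPP6-independent conductance at culture age t, D(t) the dependent part, and f the fraction of that part removed. On average:

G(red) = B(t) + D(t)

G(green) = B(t) + (1 − f)D(t)

G(red) − G(green) = fD(t)

Pairing cancels B(t), but the answer still depends on age through fD(t). At days 8–10 the neurons are electrically unsettled, and this term is much smaller than at about two weeks. Dividing by capacitance only rescales it, and collecting more pairs only estimates the small value more precisely.

It follows that we must measure on the plateau. Plan for days 14–18 from plating. Verify that red cells fire vigorous trains without sodium channel blockers and that their resting potential and input resistance no longer drift. Then collect and average the paired differences.

Evidence for the timing is sparse and does not distinguish maturation, which could increase D, from longer hairpin exposure, which could increase f. Pilot pairs near days 10, 14 and 18 will locate your own window.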